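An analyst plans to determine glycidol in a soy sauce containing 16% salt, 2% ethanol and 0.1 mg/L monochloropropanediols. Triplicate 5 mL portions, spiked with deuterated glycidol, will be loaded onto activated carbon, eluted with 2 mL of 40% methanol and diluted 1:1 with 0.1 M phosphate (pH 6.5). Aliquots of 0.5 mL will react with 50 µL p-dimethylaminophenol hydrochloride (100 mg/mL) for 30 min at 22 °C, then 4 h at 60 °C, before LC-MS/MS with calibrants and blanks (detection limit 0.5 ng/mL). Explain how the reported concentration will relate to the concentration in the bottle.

Trapping an epoxide with a nucleophile works most simply in clean, buffered water. It relies on there being few competing nucleophiles and no precursor that generates more epoxide during the reaction. Soy sauce challenges both assumptions, since it contains chloride and monochloropropanediols (MCPD).

Chloride, at roughly 3 M, can open glycidol to MCPD. However, salt is poorly retained on carbon, so most is removed before heating. Any loss to residual chloride affects deuterated glycidol almost identically, as does incomplete retention caused by ethanol or other sauce components. These losses reduce sensitivity but leave the isotope ratio intact. Glycidol that reacted during storage is already absent from the bottle and is not an analytical loss.

Cyclization of MCPD deserves more attention, because the internal standard cannot correct for newly formed analyte. Complete conversion of 100 ng/mL would give about 67 ng/mL glycidol, so, assuming similar recoveries, nearly 1% must convert to reach the detection limit. Ring closure proceeds through the alkoxide, and its rate falls about tenfold for each unit drop in pH. The buffer starts at only pH 6.5, and each aliquot receives about 29 µmol of reagent hydrochloride against 25 µmol of phosphate, most of it already in the acidic form. The reaction therefore runs lower, at roughly pH 5 to 5.5. Under those conditions, four hours at 60 °C should convert, as a rough estimate, a few tenths of a percent or less, contributing no more than about 0.2 ng/mL. This could matter in a sauce with far more MCPD, but is minor here.

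The reported concentration should therefore match the free glycidol in the bottle at sampling, within ordinary analytical error, with extraction and derivatization losses corrected by the deuterated standard. A sauce containing no glycidol should read below the 0.5 ng/mL detection limit.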